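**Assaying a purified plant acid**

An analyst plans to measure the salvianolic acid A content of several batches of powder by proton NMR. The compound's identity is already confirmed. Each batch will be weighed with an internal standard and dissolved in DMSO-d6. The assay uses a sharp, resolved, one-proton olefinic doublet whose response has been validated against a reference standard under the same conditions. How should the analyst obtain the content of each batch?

The ordinary spectrum is sufficient. Extra care is needed when a DMSO-d6 spectrum is used to work out a structure. In salvianolic acid O, one aromatic proton and one oxymethine proton are unseen in this solvent until D2O brings them out as broad singlets, so a ring can appear to carry an extra substituent. When a polyphenolic acid shows fewer C–H protons than its formula requires, after allowing for OH and COOH, one therefore adds a few microlitres of D2O and recounts before assigning the rings.

Here, however, the structure is settled, and the result rests on one validated doublet. A complete proton count never enters the calculation.

Acquire with a relaxation delay of at least five times the longest relevant T1, then correct the phase and baseline. Divide the doublet's integral by the internal standard's integral per proton. Multiply by the moles of standard and the analyte's molar mass, and divide by the mass of powder. The analyst should run every batch in plain DMSO-d6, as validated, and report that mass fraction.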